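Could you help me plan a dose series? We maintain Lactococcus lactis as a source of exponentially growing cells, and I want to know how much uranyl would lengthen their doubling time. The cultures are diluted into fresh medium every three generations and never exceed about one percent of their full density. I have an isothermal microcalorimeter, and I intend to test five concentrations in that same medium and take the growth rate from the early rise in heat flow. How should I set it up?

Your early growth rate is the right measurement. It can mislead when a batch culture is left to grow dense: in one L. lactis strain, uranyl barely changes early growth yet lowers the second peak of heat flow. Your cultures, however, return to fresh medium while still dilute and exponential. They reach neither a later metabolic phase nor acidified medium, so that effect has no opportunity to appear.

1. Prepare the five concentrations and a vehicle control from one batch of your usual medium, with the same amount of vehicle in each.
2. Inoculate three ampoules per condition from a single exponential culture. Start low enough that the instrument can settle before the cells leave your normal density range.
3. Include a cell-free ampoule for each condition, so that heat from the medium and uranyl can be subtracted.
4. Record at your usual culture temperature until the cells reach the density at which you would dilute them. A parallel tube can tell you when that is.
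5. Subtract the blanks and discard the disturbance caused by loading the ampoules. Plot the natural logarithm of heat flow against time, and fit the straight portion that lies clearly above the noise. Its slope is the specific growth rate, r.
6. Calculate the doubling time as ln(2)/r for each ampoule. Report the mean and scatter at each concentration, along with the ratio to the control. Note any delay before growth begins separately, since a slope does not include lag.

You do not need to wait for nutrient exhaustion or fit later peaks, because they describe conditions your cells never meet. If the rates match the control within a usefully narrow uncertainty, report that these concentrations cause no detectable slowing under your transfer routine. Go ahead with the short runs and compare doubling times.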